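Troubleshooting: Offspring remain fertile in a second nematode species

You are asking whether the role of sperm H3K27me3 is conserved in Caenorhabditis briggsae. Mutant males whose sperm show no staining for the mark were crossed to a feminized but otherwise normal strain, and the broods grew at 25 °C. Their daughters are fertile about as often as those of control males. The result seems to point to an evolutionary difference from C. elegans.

Possible cause: You may be comparing an unsensitized cross with a sensitized one. Even in C. elegans, sterility is reported only when the mother is heterozygous for mes-3 and homozygous for fem-2(ts). Her heterozygous offspring are then mostly sterile too, so a working zygotic gene should not be your first explanation.

What to do: First establish the C. elegans positive control. Transfer mes-3(bn35)/hT2-GFP; fem-2(b245ts) L4s to 24 °C and select green daughters that cannot self. Pair them with non-green males from that stock, or with green brothers as controls, keeping males and broods at 15 °C. Look for high sterility from the non-green fathers alone, comparing offspring of matching genotype.

Next, build the closest C. briggsae counterpart you can. Test maternal gene dosage, the feminizing mutation and rearing temperature one at a time, with the mothers' temperature history fixed.

Limits: The sensitization is unexplained, thinly documented and may not transfer between species, particularly as their sex determination differs. If fertility persists, report it for the maternal genotypes and temperatures tested, without declaring the mark dispensable.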